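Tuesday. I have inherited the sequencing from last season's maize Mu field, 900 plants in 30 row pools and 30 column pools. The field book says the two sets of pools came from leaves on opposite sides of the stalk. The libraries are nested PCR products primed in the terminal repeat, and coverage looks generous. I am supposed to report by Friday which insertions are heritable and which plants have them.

My first thought is to keep sites with both junctions and enough reads to look heterozygous. But what would that select? Each junction has its own repeat variant and flank, and any amplification handicap multiplies every cycle. I would mostly be selecting good PCR templates, and generous average coverage won't rescue the bad ones.

What I can trust is that a junction carries the same handicap into both its pools. Opposite leaves should share a germinal insertion and rarely a somatic one, so that is my test.

I'll move reverse-read starts eight bases left, add the two ends together, and scale each count by mean pool total over its pool's total. Unrelated pools will give me a low background floor. Anything clearing it in just one row and one column gets called, however faint or one-sided. I won't insist on twofold agreement.

Then I'll plot row against column counts, expecting correlation. Where pools rich in single-axis sites cross, I'll look harder, since an active plant could generate misleading calls. My report will say "probably heritable" until we genotype progeny, including some faint, one-ended cases.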